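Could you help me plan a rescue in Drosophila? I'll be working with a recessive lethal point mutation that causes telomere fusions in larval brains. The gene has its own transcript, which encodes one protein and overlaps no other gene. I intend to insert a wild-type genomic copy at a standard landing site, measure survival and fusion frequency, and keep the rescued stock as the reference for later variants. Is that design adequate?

A rescue transgene replaces only what it encodes, so its design has to cover what the mutation takes away. That becomes a concern when one transcript encodes two proteins, because a mutation assigned to one can also deplete the other and leave surviving animals impaired. Your transcript makes a single protein and overlaps nothing else. There is no partner to replace, and your single-gene design is appropriate.

1. Clone the wild-type gene with its regulatory sequences and integrate it at your chosen landing site.
2. Cross the insertion into the balanced mutant stock, using markers to identify homozygotes.
3. Count rescued adults against the number expected from the cross, with mutants lacking the transgene as the negative control.
4. Score fusions in coded larval brain preparations from mutant, rescued and matched control animals.

If survival and fusion frequency return to control levels, conclude that loss of this gene causes both phenotypes. Keep that stock as your reference, and put the later variants into the same landing site at the same copy number.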